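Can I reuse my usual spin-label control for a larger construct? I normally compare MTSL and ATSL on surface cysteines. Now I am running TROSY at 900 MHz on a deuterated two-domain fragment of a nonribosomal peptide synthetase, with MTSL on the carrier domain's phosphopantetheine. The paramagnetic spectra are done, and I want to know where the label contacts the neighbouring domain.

Your label now sits on a mobile arm whose behaviour can depend on its cargo. Swapping in ATSL can restrain that arm in two long-lived states, so a sample with one mass gives paired peaks at the interesting residues. TROSY will not merge them.

Instead, treat your existing MTSL sample with five equivalents of ascorbic acid for two hours at 25 °C. Confirm that the pH is unchanged and recovery has plateaued, then rerun identical experiments as your reference. The precedent is a single acyl carrier protein, so inspect your own reference for doubling against a holo TROSY.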